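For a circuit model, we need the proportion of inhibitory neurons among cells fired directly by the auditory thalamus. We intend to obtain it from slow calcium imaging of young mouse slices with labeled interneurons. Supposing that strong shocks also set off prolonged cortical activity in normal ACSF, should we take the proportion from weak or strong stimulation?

The measured proportion is (direct interneurons + network-recruited interneurons)/(all responders). Strong shocks let network recruits dominate. Weak shocks risk losing direct cells, since limited evidence shows that bursts can start below detectable direct spiking.

Unless an intensity series shows reliable early spiking leveling off below burst threshold, choose strong shocks with 40 μM APV. The current should consistently evoke bursts without APV, but leave only the early response with it.

Suppression may silence cell types unequally despite a preserved field potential. Follow both classes on-cell through wash-in, and model the proportion as possibly biased.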